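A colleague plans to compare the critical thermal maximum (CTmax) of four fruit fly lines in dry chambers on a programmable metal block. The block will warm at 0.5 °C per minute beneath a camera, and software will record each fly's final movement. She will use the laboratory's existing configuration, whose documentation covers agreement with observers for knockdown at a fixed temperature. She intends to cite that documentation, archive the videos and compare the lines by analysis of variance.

The documentation concerns a fixed temperature, and this experiment is a ramp. Performance in one does not establish even the direction of error in the other. In houseflies, automated last movement comes earlier than manual scoring under constant heat, yet yields a higher CTmax when the noise threshold is carried over to a ramp. The causes are unknown. That pattern belongs to adult males in one water-bath setup, so she must find out what her dry chambers do.

She should begin by filtering noise. One option is to total activity in 15-second bins, subtract the largest signal from motionless flies, and replace negatives with zero. Both biases occur despite this filter.

The main addition is to score some ramp videos from all four lines by eye. She should calculate automated minus manual CTmax for each of those flies, then test for an effect of method and a method-by-line interaction. An interaction would mean that scoring distorts the very differences she wants to measure.

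Next she should plot movement against temperature and inspect the footage wherever the endpoint comes long after activity falls away. The error in degrees is the ramp rate multiplied by the error in minutes, so on her block four minutes costs 2 °C.

She should also record each fly's last crossing of the chamber midline and state how many never cross. This needs its own manual comparison, using a shared definition such as the body centre. Automated crossing shows no detectable bias on housefly ramps but reads low for black soldier flies, so it cannot be presumed accurate here.

Pending these checks, overestimation is the likelier last-movement error. If the methods match, her analysis can proceed. If all lines share an offset, she should report it and compare them only within this assay. Otherwise she should score manually, or revise the pipeline and repeat the comparison.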